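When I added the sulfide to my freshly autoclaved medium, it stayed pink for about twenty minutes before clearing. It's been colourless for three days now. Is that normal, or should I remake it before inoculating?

That's normal, and there's no need to remake it. Sulfide reduces resazurin fairly slowly, so the pink commonly takes anywhere from several minutes to an hour or more to clear. Three colourless days also show that the medium has stayed reduced and the stoppers are sealing.

Go ahead and inoculate, using a syringe flushed with oxygen-free gas. A faint blush after injection that fades again is just a trace of oxygen being mopped up. Only set aside a bottle if it turns pink and stays that way, and keep one uninoculated as a colour and sterility check.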